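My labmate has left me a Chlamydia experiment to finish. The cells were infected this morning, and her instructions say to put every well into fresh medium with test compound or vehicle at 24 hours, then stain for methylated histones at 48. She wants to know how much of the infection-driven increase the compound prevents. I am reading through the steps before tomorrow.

The medium change at 24 hours catches my eye, because that alone partly suppresses late hypermethylation. Her control is fair, but the increase she wants to block would shrink in both arms, unseen. I will keep the old medium, mixing stock or solvent into about 100 µL from each well and returning it. I will also reserve untouched infected wells and refeed a few others without compound. The gap between those shows what feeding costs. Since this dosing route lacks direct validation, I will check that vehicle wells match the untouched ones.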